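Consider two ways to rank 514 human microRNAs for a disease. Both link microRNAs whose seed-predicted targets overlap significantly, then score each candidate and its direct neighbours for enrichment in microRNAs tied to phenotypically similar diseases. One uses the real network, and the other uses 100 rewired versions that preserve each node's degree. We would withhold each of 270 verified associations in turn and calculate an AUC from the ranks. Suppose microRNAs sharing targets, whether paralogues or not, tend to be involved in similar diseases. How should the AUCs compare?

I'll start with how much information there is to work with. There are 270 associations across 514 microRNAs, or about half an association per microRNA, probably concentrated in a well-studied minority. Withholding one removes less than half a percent of the total, but it could remove the only evidence for an isolated disease. Such cases would rank poorly in both networks and dilute the difference without reversing it.

Could the neighbourhoods be too small or too large? As a rough illustration, suppose a candidate has 30 neighbours and ten microRNAs are tied to similar diseases. A random neighbourhood would contain about 30 × 10/514, or 0.6, of them. A real neighbourhood containing three or four would stand out. Saturation would require neighbourhoods covering much of the network, and nothing here suggests that.

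I also wonder how much survives rewiring. Hubs remain hubs, and each candidate keeps its own remaining disease associations, which count because the score includes the candidate itself. Both could lift the rewired AUC above 0.5. However, the real network has those same advantages, plus informative neighbours. To erase the gap, degree and self-annotation would have to carry nearly all the useful information, which is unlikely if target sharing tracks disease similarity.

Paralogues might supply easy successes, since they share seeds and often annotations. But the supposed relationship also holds among non-paralogues, so family membership could enlarge the advantage without being its only source.

I therefore expect the real network to give the higher AUC, probably exceeding most or all of the 100 rewired values. Those should cluster lower, at or somewhat above 0.5. The size of the gap cannot be calculated from these counts, but it measures what the particular target-sharing links contribute beyond degree and the candidate's own record.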